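"No fluorescence, so no activation" is the tempting misreading of an αSMA reporter in a recently injured mouse heart. In fact, most fibroblasts holding this activation protein don't yet glow, probably because the reporter is slow.

"No tracer, so no descending axon" is its counterpart in developing cortex. Small injections leave out the earliest-born neurons, and classifying those by default can invert the birth order. In both, a limit of the tool is taken for a property of the cells.

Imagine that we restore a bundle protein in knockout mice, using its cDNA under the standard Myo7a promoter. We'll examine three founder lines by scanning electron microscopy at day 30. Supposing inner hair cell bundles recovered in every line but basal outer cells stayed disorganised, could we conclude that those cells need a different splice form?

Again we'd be interpreting a negative without knowing that the tool got there, and unreached cells always look unresponsive. The unrescued bundles are our dark fibroblasts and untraced neurons. We could reject a perfectly adequate cDNA.

This promoter carries the canonical Myo7a isoform's pattern alone: high in inner hair cells, low in apical outer cells, essentially nil in basal ones, where another start site apparently supplies MYO7A. More lines are unlikely to help, and here, unlike in the heart, neither will waiting. Repeat with a replacement, such as Cre-dependent CAG with Atoh1-Cre, and verify the protein cell by cell in each turn, during bundle development and at day 30.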